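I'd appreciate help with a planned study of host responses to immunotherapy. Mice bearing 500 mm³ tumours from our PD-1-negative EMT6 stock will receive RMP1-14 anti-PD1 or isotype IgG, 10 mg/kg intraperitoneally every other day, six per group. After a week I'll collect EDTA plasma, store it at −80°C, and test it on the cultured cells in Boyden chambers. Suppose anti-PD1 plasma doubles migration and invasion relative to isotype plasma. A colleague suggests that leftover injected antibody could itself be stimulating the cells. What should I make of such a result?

Let's start with how much antibody reaches the chamber. Each dose is about 200 µg per mouse, and IgG persists for days, so we could have roughly 100 µg/mL or more in plasma. Our colleague is right that it carries over.

Now we ask what it could act on. Our cells lack PD-1, so RMP1-14 has no specific target. Nonspecific IgG or Fc effects should be shared by the matched isotype, given at the same dose. To double migration, we would need substantial unnoticed PD-1 expression or a cross-reaction peculiar to this antibody, and either would also have to drive motility. Both are unlikely.

We might also worry about EDTA, since adhesion needs divalent cations. With equal collection volumes and dilution into medium, though, it affects both groups alike and would not create the difference.

So we should read the result as a treatment-induced change in circulating factors that promotes migration and invasion, most likely from the host response, although the tumour could contribute. Spiking RMP1-14 into isotype plasma would answer our colleague cheaply, and we expect no increase. Plasma from treated tumour-free mice would help locate the source, while increased metastasis would need its own test in vivo.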